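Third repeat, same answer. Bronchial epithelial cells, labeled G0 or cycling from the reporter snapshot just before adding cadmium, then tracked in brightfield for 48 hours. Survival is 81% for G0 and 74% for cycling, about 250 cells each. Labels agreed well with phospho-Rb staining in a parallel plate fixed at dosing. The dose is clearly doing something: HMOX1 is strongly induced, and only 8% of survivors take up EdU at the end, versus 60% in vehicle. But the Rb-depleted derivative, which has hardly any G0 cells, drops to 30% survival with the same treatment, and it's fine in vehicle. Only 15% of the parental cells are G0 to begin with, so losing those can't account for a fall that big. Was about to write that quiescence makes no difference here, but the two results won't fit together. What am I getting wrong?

You're probably treating state at dosing as fixed. Most cycling parental cells appear to arrest after cadmium, given only 8% EdU incorporation, so both groups may spend much of the exposure out of cycle. If arrest protects, those cells lift the cycling group's survival and hide the gap. Rb depletion would remove that protective response as well as the starting G0 pool.

There are three explanations worth separating:

1. Induced arrest protects, which is my best bet. Film the reporter throughout, or fix both lines at 0, 6, 12 and 24 hours for EdU and parental phospho-Rb. Expect early parental exit, while Rb-depleted cells keep replicating and die.
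2. Rb loss sensitizes independently of arrest, for example through E2F-driven apoptosis. Arrest the derivative by an Rb-independent route, such as inducible p27, and confirm that EdU falls. Rescue supports arrest as the protection, whereas continued death favors another Rb function. Palbociclib won't work for this because it needs Rb.
3. The derivative has a clonal or off-target defect. Test a second depletion reagent or restore Rb.

Do the time course first, since low EdU among final survivors could also reflect stalled replication or selective death. If you film, compare already quiescent, newly quiescent and persistently cycling lineages. Classify them at a fixed time after most exits and count only subsequent deaths, or cells that die before they can arrest will exaggerate the protection.

For now, write that being in G0 at dosing gives at most a small advantage (81% versus 74%), while protection by induced quiescence remains untested.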